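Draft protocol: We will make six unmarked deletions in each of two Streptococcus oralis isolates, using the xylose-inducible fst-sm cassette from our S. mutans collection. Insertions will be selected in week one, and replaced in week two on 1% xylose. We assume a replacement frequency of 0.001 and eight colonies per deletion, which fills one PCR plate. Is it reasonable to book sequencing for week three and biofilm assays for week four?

Both bookings depend on one selection strength, imported from another species and applied to twelve combinations of strain and site. The margin between a tolerated toxin gene and an effective one can change with either, and screening effort rises steeply as selection weakens.

At your frequency, a 95% chance of a hit takes five colonies with thousandfold selection, about sixty with fiftyfold, and thousands with almost none. Your single plate could therefore yield no mutants.

Nothing here establishes what S. oralis will do, but the allele needs specifying. XylR(A7S) and XylR(A7T), interchangeable in S. mutans, differ about a thousandfold in S. gordonii, where A7S fails. The mechanism is unsettled, though repressor stringency is a candidate. Hold the bookings until you have done the following.

1. Sequence the repressor, promoter, ribosome binding site and toxin gene of both variants.
2. Insert both at the intended loci in each isolate.
3. For several clones, calculate R, the CFU/mL without xylose divided by that with it. Require at least 1,000 and normal uninduced growth.
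4. Where R is near one, change variant and test another locus, reserving time for complete failure.
5. Calculate p = f/(f + 1/R), where f is the replacement frequency, and schedule ln(0.05)/ln(1 − p) colonies per deletion.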